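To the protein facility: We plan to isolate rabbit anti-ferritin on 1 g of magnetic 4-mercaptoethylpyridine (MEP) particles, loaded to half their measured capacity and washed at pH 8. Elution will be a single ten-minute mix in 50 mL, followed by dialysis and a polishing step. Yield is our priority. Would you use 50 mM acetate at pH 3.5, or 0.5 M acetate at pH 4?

Overloading is what people generally ask about when yield matters, but at half capacity you have room to spare.

More relevant is how much solid each millilitre of eluent must deal with. The pH on a bottle tells you where a solution starts, and says little about how well it resists a dense suspension and the wash liquid trapped in it. A more acidic but dilute buffer can therefore achieve less than a milder, stronger one.

You will have 20 mg/mL of particles, arriving from pH 8. At this concentration, 50 mM acetate at pH 4 can release less than a fifth of the bound antibody, and pH 3.5 may do no better. Your first option thus risks leaving most of the product on the magnet. Buffering is probably only part of the explanation, since moderate salt can also weaken binding.

We would choose 0.5 M at pH 4, because strengthening the acetate can do what further acidification does not. Budget for about 75% release and a product that is about one quarter other proteins, which your polishing step will have to handle. Prepare it from 0.08 M sodium acetate and 0.42 M acetic acid, adjust the pH, and disperse the pellet completely.

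Experience elsewhere is uneven, so please check before committing the whole gram. Elute 10 mg aliquots in 0.5 mL of each of your two buffers, and of 0.1, 0.25 and 1 M acetate at pH 4. Measure antibody by immunoassay and albumin by SDS-PAGE, then adopt the lowest strength that gives the yield you need.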